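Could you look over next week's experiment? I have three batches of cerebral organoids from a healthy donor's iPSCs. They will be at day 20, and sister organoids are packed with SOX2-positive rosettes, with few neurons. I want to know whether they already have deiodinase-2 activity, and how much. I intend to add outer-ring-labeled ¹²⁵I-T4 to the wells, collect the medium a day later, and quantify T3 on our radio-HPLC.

Those rosettes mean mostly precursors, so your medium could lack detectable T3 despite active enzyme. Precursors may retain T3, although that is unproven, and deiodinase-3 may destroy it.

Sonicate washed organoids on ice instead. Pilot 50–100 µg protein with 20 mM dithiothreitol, tracer, and 1–2 nM T4, adding 10 nM unlabeled T3 to compete for deiodinase-3. After 1–3 hours at 37°C, extract everything with two volumes of cold methanol for HPLC. Subtract tissue-free blanks, then calculate enzyme capacity as 2 × T3 count fraction × pmol T4 ÷ (mg protein × hours).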